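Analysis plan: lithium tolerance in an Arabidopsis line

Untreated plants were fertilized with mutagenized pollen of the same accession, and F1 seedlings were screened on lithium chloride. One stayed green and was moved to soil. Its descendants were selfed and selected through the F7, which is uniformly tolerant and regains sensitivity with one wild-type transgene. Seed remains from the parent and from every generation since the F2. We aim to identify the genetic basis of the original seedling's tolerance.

The primary sample will be pooled, unselected F2 seedlings, sequenced deeply alongside the parent. The F7 will serve only for comparison, because the founder may have been doubly heterozygous for recessive loss-of-function mutations. Selection could have fixed one that suffices when homozygous while selfing removed an embryo-lethal partner. Analyzing F7 homozygous variants would then miss a cause, despite uniform inheritance and successful rescue.

We will retain missense, nonsense, splice and frameshift calls of either zygosity, including those in essential genes. No narrow window around 0.5 will apply, since a recessive embryo-lethal allele is already expected at about one third among living F2 plants.

After mapping, every candidate will be knocked down in wild type on lithium, even once one scores. Negative results will not exclude genes.

The leading allele will be recreated and tested in both zygosities. Partner loss rests on limited worm evidence, so heterozygotes as tolerant as the founder will end the search. Otherwise, we will score many double and single heterozygotes at the screening dose, with survival of only the doubles supporting an interaction. Lethal alleles will be maintained in genotyped heterozygous plants.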